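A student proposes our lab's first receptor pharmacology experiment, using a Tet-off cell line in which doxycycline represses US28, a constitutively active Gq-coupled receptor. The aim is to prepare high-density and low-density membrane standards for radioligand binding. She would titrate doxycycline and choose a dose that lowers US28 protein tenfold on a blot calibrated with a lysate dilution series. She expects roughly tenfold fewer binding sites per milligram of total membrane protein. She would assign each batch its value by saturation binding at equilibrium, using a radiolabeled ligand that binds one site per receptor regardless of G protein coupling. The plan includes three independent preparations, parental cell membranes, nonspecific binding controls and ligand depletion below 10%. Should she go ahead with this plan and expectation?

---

Let's see whether a tenfold drop on the blot could mean something other than a tenfold drop in sites. A saturated blot could misreport the ratio, but she is calibrating against a dilution series. Doxycycline need not act linearly either, though that doesn't matter when she picks the dose by measured protein.

The constitutive activity is more interesting. At high expression the receptor could outnumber the available G protein, so a ligand that preferred coupled receptors would undercount the dense membranes and compress the ratio. But her ligand binds one site per receptor regardless of coupling, which removes that route. Could persistent Gq signalling alter the cells enough to change the denominator? It might shift their composition somewhat, but I see no reason to expect a large change in membrane protein relative to total protein.

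Then there is location. I know US28 internalizes constitutively and sits largely inside the cell, which would matter for binding to intact cells. An ordinary total membrane preparation includes those internal membranes, however. Some receptor could be misfolded or inaccessible within vesicles, but that changes the ratio only if the fraction differs between the two expression levels. That is possible, though nothing here points to it. Likewise, a mixture of fully repressed and unrepressed cells would spoil a study of signalling per cell, but the blot and the membrane assay both average over the population.

Could the binding itself give a convincing but false number? Parental membranes and nonspecific controls address sites that aren't US28, while equilibrium and low depletion protect the saturation fit. Three independent preparations will show how much batches vary. Most importantly, each standard gets its value from its own binding curve. If the ratio turns out to be sevenfold or thirteenfold, she will see that and still have correctly labelled standards.

I'm fairly confident she will find roughly tenfold fewer sites per milligram, with similar affinity in both preparations. She should go ahead with the plan as written.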